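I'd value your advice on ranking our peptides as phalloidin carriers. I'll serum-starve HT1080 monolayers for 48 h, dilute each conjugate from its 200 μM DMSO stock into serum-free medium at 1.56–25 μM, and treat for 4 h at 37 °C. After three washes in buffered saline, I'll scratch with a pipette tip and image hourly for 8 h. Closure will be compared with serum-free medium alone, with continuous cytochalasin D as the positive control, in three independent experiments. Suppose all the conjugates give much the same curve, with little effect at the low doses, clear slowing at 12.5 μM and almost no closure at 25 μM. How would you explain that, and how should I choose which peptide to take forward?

Scratch closure over eight hours reports whether cells are alive, attached and able to crawl. Cytosolic phalloidin could slow it, but so could anything that injures the monolayer, so the composition of each dose matters.

Reaching 25 μM from a 200 μM stock is an eightfold dilution, leaving 12.5% DMSO. The 12.5 μM dose contains 6.25%, and the lower doses contain about 3.1%, 1.6% and 0.8%. Cultured cells generally tolerate around 0.5–1%. Four hours at 6–12.5%, especially after prolonged starvation, can disrupt membranes and actin, detach cells and kill them. Washing removes the solvent but cannot undo that injury, and the abrupt dilution adds osmotic stress. Neither medium alone nor cytochalasin D controls for this.

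If no phalloidin entered at all, the expected result would be little effect at low doses, slowing at 6.25% DMSO and near arrest at 12.5%, whichever peptide was present. That matches the proposed curves. Peptide toxicity could contribute, but different carriers would be unlikely to share the same threshold, whereas their solvent exposure is identical.

The likeliest explanation is therefore DMSO injury, and these curves cannot identify the best carrier. Prepare stocks at 5 mM or higher, or in a compatible aqueous solvent, and hold DMSO constant at no more than 0.5%. Include matched vehicle, free phalloidin, unconjugated peptides and a viability stain. A DMSO-only series at the original percentages should reproduce the curve. Then advance the conjugate that slows closure at the lowest concentration while cells remain viable and its peptide alone has no effect.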